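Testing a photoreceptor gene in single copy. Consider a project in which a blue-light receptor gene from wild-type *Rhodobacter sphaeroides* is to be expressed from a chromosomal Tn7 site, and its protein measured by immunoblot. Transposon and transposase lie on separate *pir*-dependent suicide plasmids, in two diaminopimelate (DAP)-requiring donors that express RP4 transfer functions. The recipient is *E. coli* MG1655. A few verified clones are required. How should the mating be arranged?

An ordinary triparental mating is appropriate. Trouble with this scheme arises when wild-type *R. sphaeroides* is the recipient. The two donors may then produce no colonies, and a seemingly redundant conjugal helper should be included from the beginning to recover integrants. In the present project, *Rhodobacter* supplies only the gene. The cell receiving the plasmids is *E. coli*, in which two-donor Tn7 delivery works well, so neither a helper nor advance expression of the transposase is called for.

Grow the recipient and both donors, supplying the donors with 300 µM DAP. Wash away any antibiotics, mix the three strains, pellet them and spot them on nonselective agar containing DAP. After mating, resuspend the cells and plate on the transposon's antibiotic without DAP. The donors cannot grow on this medium, and the suicide plasmids cannot replicate in MG1655, which lacks *pir*.

Restreak several resistant colonies and confirm the insertion by PCR across a junction between transposon and chromosome. Then take the confirmed clones forward to the immunoblot.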